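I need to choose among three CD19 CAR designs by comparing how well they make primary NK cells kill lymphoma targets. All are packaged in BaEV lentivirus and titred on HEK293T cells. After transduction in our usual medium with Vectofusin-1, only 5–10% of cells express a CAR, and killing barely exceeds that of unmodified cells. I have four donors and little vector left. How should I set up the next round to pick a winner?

First raise the viscosity during transduction to about 3 centipoise (cP) with methylcellulose. With so few CAR-positive cells, natural killing masks differences between designs. Ordinary medium is only about 0.8 cP, and increasing the dose uses up vector for modest returns. Thickening can improve transduction roughly five- to eightfold without detectable loss of viability or killing. For CARs, plan around the low end or slightly below.

1. Keep BaEV. Its receptors are plentiful on NK cells, whereas VSV-G's receptor is scarce and thickening barely helps it. Retitre on NK cells, because HEK293T cells understate BaEV activity.
2. Prepare 3% methylcellulose, roughly 56 kDa, in basal medium. Time water and 0.1–0.8% dilutions through a capillary viscometer at 37°C. Viscosity in cP is approximately 0.69 × sample time / water time. Interpolate log viscosity against concentration to locate 3 cP.
3. Calculate stock volume as final volume × target concentration / stock concentration. Include the liquid arriving with cells and vector in the final volume.
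4. In a 96-well plate, combine 100,000 cells expanded for a week with vector, medium, methylcellulose and 100 U/mL IL-2 in about 200 µL. Drop Vectofusin-1, which is less effective and offers no added gain.
5. Wash with warm medium after 24 hours and resume culture. A second day of exposure does not help.
6. Pilot this with each donor in unthickened medium and at 2, 3 and 5 cP, because the supporting evidence is small and entirely in vitro. Overshooting reduces the benefit. Then titrate vector downward, since saturation can conceal a gain.
7. Around day nine, record viability, percentage positive and viable CAR-positive counts. Pseudotransduction inflates earlier readings. If nothing improves, check receptor expression and final viscosity.

Finally, equalise the CAR-positive fractions using unmodified cells from the same donor. Measure killing at several effector-to-target ratios, include unmodified effectors and CD19-negative targets, and rank the designs within donors.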